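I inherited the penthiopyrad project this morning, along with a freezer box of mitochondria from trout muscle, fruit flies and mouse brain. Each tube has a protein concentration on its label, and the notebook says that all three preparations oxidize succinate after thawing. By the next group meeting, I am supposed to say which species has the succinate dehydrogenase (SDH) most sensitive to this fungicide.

Most people would reach for dichlorophenolindophenol plus decylubiquinone and load equal protein. But penthiopyrad binds the quinone site, so I would be pipetting in its competitor, and my ranking might partly reflect each enzyme's affinity for decylubiquinone. I will follow succinate:cytochrome c reductase on native quinone alone.

Those protein labels will not set my loading either. IC50 depends on how much activity is present, so I need matching uninhibited SDH rates.

I will preincubate in phosphate buffer with 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone, then add penthiopyrad at fixed DMSO. After starting with 40 µM oxidized cytochrome c, I will fit IC50s to the slopes at 550 nm, minus a malonate blank.

Could I be seeing complex III inhibition? Swapping succinate for 20 mM glycerol-3-phosphate tests that, because it feeds the same quinone pool without SDH. I want a much higher IC50 there in each species. Otherwise, I cannot blame SDH alone.

I do not know how large the competition effect is, so I will also see whether 80 µM decylubiquinone relieves partial inhibition against a similarly supplemented vehicle control.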